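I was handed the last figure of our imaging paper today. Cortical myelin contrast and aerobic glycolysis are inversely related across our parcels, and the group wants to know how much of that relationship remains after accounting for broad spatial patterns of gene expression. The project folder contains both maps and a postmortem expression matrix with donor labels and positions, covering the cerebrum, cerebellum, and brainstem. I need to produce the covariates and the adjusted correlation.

My answer will only be as good as those covariates. If they miss part of the expression gradients, I could mistake leftover shared variation for a separate link between myelin and metabolism.

I am tempted to drop everything outside cortex in case it swamps the fit. But partial least squares rewards covariance with position, so those large anatomical differences can help orient axes that are faint within cortex. They stay in.

I will correct donors across the pooled structures, fit expression against standardized (|x|, y, z), and cross-validate the number of components, likely three. Cortex gets selected only when I interpolate the scores and average them into our parcels. Then I will regress each map on all the scores and correlate the two sets of residuals, using a spin test.

I also need versions adjusted for raw coordinates and for cortex-trained scores. Support for the broader fit is still thin, so I will bootstrap its R² advantage for each map. None of these adjustments will establish causation.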